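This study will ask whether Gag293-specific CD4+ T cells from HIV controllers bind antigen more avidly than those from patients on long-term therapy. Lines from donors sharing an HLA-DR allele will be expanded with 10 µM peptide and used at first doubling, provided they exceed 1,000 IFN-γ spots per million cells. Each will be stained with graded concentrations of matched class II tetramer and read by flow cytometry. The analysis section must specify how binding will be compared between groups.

Two measures will be compared: the half-binding concentration and the lowest concentration that gives detectable staining. In such lines, half-binding concentrations and tetramer-positive frequencies are similar between the groups, yet controller lines stain detectably with less tetramer. An analysis confined to the usual summaries would miss that difference.

Titration. Tetramer will be serially diluted, with cell number, staining time, temperature and gates held constant. The range will be accepted only when every line drops to background ahead of the last dilution. Any line still positive in the last tube will require a longer series.

Background. Each line will have replicate negative controls stained with an irrelevant-peptide tetramer. We will verify that the groups have comparable backgrounds, because a cleaner background makes the threshold easier to cross.

Endpoints. The half-binding concentration will come from a sigmoid fitted to the percentage of tetramer-positive CD4+ cells. The detection endpoint will be the lowest concentration at which that percentage is at least double the background.

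Scaling. A line with a larger top signal can stay above threshold longer without binding any better, so a lower endpoint will not by itself count as higher avidity. Each point will be expressed as (signal − background) / (top signal − background), using that line's own top signal. Group comparisons will include the scaled curves of all lines.

Functional comparison. The same analysis will be applied to ELISPOT titrations from 4 µM to about 10 pM peptide, extended as needed, with several no-peptide wells. Scaling is especially important there, since controller lines give larger responses.

Decision. For each assay, a low-concentration difference that persists in the scaled curves will be reported beside the midpoint. If scaling brings the groups together, the midpoint will remain the avidity measure and signal size will be listed on its own.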